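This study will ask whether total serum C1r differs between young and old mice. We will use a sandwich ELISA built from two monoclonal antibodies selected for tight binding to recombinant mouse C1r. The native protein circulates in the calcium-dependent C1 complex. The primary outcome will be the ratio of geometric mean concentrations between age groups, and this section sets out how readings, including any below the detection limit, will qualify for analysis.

A sandwich ELISA can read blank on serum that contains plenty of its target. Human C1r escapes one nanobody pair in this way, even though each member binds purified C1r/C1s tightly in calcium. Adding 5 mM EDTA to serum at 1:100 gives detection, as does using EDTA plasma. Whether our mouse reagents behave similarly will be determined before any low value is accepted or treated as censored.

A qualification plate will carry pooled mouse serum, C1r-depleted mouse serum and a non-saturating recombinant standard. Each will be assayed in duplicate in diluent with and without 5 mM EDTA. Concentrations will be calculated only after the selected diluent passes spike-recovery and parallelism checks, and readings from different diluents will not be pooled.

The selection rule requires that EDTA increase the pooled serum signal, leave depleted serum near blank and retain detection of the standard. If the rule is not met, we will omit EDTA and investigate any weak signal separately. If it is met, both age groups and all calibrators will be assayed with EDTA.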